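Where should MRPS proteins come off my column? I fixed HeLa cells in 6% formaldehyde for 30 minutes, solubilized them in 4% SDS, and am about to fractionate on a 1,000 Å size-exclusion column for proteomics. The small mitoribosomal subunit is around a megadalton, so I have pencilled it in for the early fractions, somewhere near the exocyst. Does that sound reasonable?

Expect them late, at their individual sizes, which are mostly tens of kilodaltons. The exocyst will probably stay assembled.

Assembled mass predicts elution in SDS only if enough covalent links formed. Formaldehyde enters cells readily, yet even your dose can fail to hold together the small mitoribosomal subunit and most of Complex I. One lies in the matrix and the other projects into it. MICOS can survive, so finding one intact mitochondrial complex does not clear the rest.

Here is how to settle it for your cells.

1. Most importantly, verify fixation separately in each compartment you care about. Blot a formaldehyde series, aiming for most tubulin to exceed dimer size while most GAPDH goes no higher than tetramers. Both are cytosolic, so probe an MRPS protein too.
2. Keep the 4% SDS extraction at or below 37 °C and run the column in 0.2% SDS. Save the 95 °C reversal for the collected fractions. Your column covers about 8 kDa to 2 MDa, and it needs calibrating in that buffer because unfolding alters apparent size.
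3. Work out R = apparent peak mass / monomer mass. If R is around one across the MRPS proteins, suspect dissociation. Do not infer interactions from the void or from peaks with R up to about two.
4. Find the median Pearson correlation over all subunit pairs, then look at where they peak. Similarly sized monomers can correlate very well.
5. Fractionate a native extract for comparison. If the particle is whole there but monomeric in SDS, use the native result. You could try other formaldehyde concentrations or an NHS-diazirine, but neither is a demonstrated remedy.

The evidence behind this prediction is narrow, and too little crosslinking is an inferred cause. Regard other matrix complexes as at risk, and check afresh if you switch to isolated mitochondria or another reagent.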